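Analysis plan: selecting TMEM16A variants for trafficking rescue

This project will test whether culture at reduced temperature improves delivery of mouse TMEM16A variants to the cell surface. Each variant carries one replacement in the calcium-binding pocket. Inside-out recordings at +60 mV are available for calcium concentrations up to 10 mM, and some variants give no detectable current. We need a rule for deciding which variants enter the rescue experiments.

Selection will wait until silent variants have been retested, since a damaged pocket can leave correctly delivered channels closed in 10 mM calcium or strontium. Fresh patches will receive the calcium series followed by 10 mM CdCl₂ without chelator. Cadmium is roughly 1,000-fold less potent than calcium on wildtype, but loses far less potency in pocket mutants and requires no added cysteine. Variants giving reversible cadmium currents, absent from untransfected patches, will be classified as reaching the surface with defective calcium activation. Those answering neither ion will remain unresolved, entering rescue experiments only if surface labeling shows poor delivery.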